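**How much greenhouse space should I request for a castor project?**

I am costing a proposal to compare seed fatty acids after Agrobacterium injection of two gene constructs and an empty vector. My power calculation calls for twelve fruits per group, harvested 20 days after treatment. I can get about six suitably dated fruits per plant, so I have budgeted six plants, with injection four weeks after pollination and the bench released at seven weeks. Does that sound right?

**Best answer:** Ask for at least fifteen plants, and keep the bench for about nine weeks after pollination.

Your four-week injection is the expensive mistake. Seeds treated between days 20 and 30 nearly always abort before your harvest date, so extra plants alone would not help. Wait until roughly day 40, when they cope better and oil is accumulating most quickly. That puts harvest at day 60. Delaying much further improves survival at the cost of a weaker signal.

Your budget also assumes that every fruit becomes a sample. Even using a thin suspension (optical density 0.2) and an extra hole to bleed off pressure, only 40–50% are likely to remain. You therefore need 36 / 0.4 = 90 fruits, which means fifteen plants. If only half the survivors express, you need thirty plants.

Day 40 has not been widely tested, so also fund spare fruits for dissection and a small preliminary run at 35, 40 and 45 days. Give it the whole 20 days, then base the final booking on your own yield of expressing fruits.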